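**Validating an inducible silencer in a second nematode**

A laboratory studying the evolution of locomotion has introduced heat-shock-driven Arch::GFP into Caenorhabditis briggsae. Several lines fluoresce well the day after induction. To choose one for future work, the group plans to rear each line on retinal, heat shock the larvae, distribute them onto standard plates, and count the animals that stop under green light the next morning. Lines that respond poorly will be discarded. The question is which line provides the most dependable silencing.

This screen could discard every good line. Arch works only with all-trans-retinal bound, and the plan removes retinal before the protein has accumulated. In C. elegans, the free supply seems to become inadequate within some 6 hours, while induced Arch requires some 12 hours to act fully. Feeding only beforehand yields virtually no paralysis, although the animals fluoresce normally. Supplying retinal while the protein is present is therefore the most important part of the screen.

Use the C. elegans conditions as a starting point.

1. Prepare lawns from bacteria containing 500 µM retinal.
2. Induce late L4 animals for 30 minutes at 37°C, checking that this species responds adequately to the pulse. Return them to the supplemented lawns and keep them dark at 20°C.
3. Set up continuously supplemented and never-supplemented groups for every line, and rank the lines using the supplemented animals.
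4. Score between 12 and 24 hours after induction. Avoid waiting three days, when only a minority may still respond.
5. Where standard plates are necessary, wait until hour 24 to transfer. Arch that has already bound retinal can function for at least a further day. Test any earlier transfer separately.
6. Divide the power of the 550 nm beam by the area it covers, and apply a range of intensities. As a guide, 2–5 mW/mm² stops about half of C. elegans animals, and 11–16 mW/mm² stops nearly all.
7. Before rejecting a fluorescent line, feed it retinal for at least 3 hours and score it again. For animals induced without retinal, begin at hour 24. A response that appears after feeding implicates the cofactor.

Even in C. elegans, these intervals have modest support, and retinal loss is deduced from behavior. Establish them for C. briggsae by scoring supplemented animals every few hours and varying the withdrawal time. Remember that mosaic expression can affect rankings and that continued crawling does not rule out weak silencing.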